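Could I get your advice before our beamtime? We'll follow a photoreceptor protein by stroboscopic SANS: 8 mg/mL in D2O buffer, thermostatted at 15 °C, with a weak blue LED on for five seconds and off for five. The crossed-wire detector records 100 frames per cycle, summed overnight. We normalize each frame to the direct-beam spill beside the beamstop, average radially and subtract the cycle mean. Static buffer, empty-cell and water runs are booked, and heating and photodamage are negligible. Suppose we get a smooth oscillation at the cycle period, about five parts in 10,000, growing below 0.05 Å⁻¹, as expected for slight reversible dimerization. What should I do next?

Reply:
A rise at low q is what dimerization would produce, but at five parts in 10,000 you need to consider what else could draw that curve. Heating and photodamage are already excluded. Counting noise can be judged from your error bars and would not normally give a smooth waveform across many frames. Slow reactor drift or gradual aggregation should largely average away over thousands of ten-second cycles.

Anything synchronized with the cycle, however, accumulates just as faithfully as the protein signal. During the lit frames the LED driver is also drawing current, and throughout each cycle the acquisition electronics are stepping through a fixed sequence. Small shifts in ground level, discriminator threshold or position encoding could modulate a wire detector's response by an amount nobody would notice in static work.

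Your normalization would cancel a perfectly uniform efficiency change, but the spill occupies a small, intense patch on a steep edge. A minute shift in apparent position, or a different local response, would change its counts and rescale the whole frame. After subtracting the cycle mean, you would be left with a faint copy of the static scattering, which itself grows toward low q. That could closely resemble slight dimerization. Smoothness does not settle it, since electronics can also relax slowly, and your booked buffer, cell and water runs cannot reveal it because they are static.

I would next repeat the measurement on the same protein, with the LED driven and the framing running exactly as before, but with an opaque cover stopping light from reaching the sample. This keeps both the electrical conditions and the scattering profile, which buffer alone would lack. Reserve equal counting time now, ideally alternating covered and uncovered blocks, and reduce both identically. An oscillation that persists is instrumental, while one that disappears supports a real photoresponse. I cannot say an artifact is more likely than not, but it is plausible enough that I would withhold the dimerization claim until then.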